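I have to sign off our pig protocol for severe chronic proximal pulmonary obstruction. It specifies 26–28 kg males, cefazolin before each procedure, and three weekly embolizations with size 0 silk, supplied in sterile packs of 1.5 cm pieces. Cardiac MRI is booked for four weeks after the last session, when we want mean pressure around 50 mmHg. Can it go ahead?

The material is durable, but I also need it to stop early in a tree of narrowing tubes. That depends on the dimensions of each piece. Short fragments can ride the current past places where something long might catch and bunch up.

Our pieces are likely to travel too far. Silk this short gives mild hypertension even with beads added, and I can't assume that extra packs would compensate. We could spend every MRI slot on the wrong disease.

I'll change the order to 15 cm strands before signing. The best length is unknown, but this one makes lasting proximal plugs, probably by tangling, unassisted by clot, beads or drugs. Each strand gets its own forceful saline flush, with 15–30 expected per session. The sequence will be left, right beyond the cranial branch, and left. I'll write in pressure limits of 40, 45 and 50 mmHg respectively, plus early stops for falling output, mean systemic pressure below 60 mmHg and complete occlusion. With an allowance for deaths, our target is then realistic.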